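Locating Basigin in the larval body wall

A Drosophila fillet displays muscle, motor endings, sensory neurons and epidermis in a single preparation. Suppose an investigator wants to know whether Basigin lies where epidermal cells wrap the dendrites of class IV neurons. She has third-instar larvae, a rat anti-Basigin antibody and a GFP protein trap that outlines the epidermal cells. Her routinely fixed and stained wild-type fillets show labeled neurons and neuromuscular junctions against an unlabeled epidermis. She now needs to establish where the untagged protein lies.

The decisive step is to let the primary antibody bind before fixation. In tissue fixed first, this antibody can fail in the epidermis while working well on neurons and junctions. Their brightness is thus no evidence that the epidermis lacks Basigin. Fixative may mask the epitope, but the mechanism is unknown, and removing the muscles is not a demonstrated remedy.

1. Dissect a fresh fillet and cover it, unfixed, with primary for 15 minutes at room temperature. Begin at 1:100 in saline, omitting detergent so that membranes stay intact.
2. Wash with three changes of PBS, allowing 3 minutes for each.
3. Transfer at once to 4% paraformaldehyde and shake gently for 18 minutes at room temperature.
4. Wash, permeabilize and block with Tween-20 buffers. A level of 0.3% is a sensible, unoptimized start. The antibody reportedly requires Tween-20 in place of Triton X-100, although this substitution cannot reveal the epidermis by itself.
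5. Counterstain with anti-HRP for dendrites and anti-Coracle for septate junctions and sites of dendrite enclosure.
6. Add secondaries, wash and mount, keeping Triton out throughout.

Prepare fixed-first and no-primary fillets in the same session, and use one set of microscope settings. Adjust the dilution according to the epidermal signal, which should follow cell borders and some dendrite segments, overlapping Coracle.

Antibodies can cluster proteins on living cells, and tags can misplace them, so seek agreement between the stain and independent GFP traps. Label along a dendrite could belong to either cell. Tagged Basigin expressed solely in the epidermis also follows dendrites, supporting an epidermal contribution, and epidermal knockdown offers a further specificity test.

The procedure detects only accessible extracellular epitopes and is unnecessary for purely neuronal or neuromuscular work. Its support is qualitative and limited to one antibody. For any other, compare both orders and both detergents.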